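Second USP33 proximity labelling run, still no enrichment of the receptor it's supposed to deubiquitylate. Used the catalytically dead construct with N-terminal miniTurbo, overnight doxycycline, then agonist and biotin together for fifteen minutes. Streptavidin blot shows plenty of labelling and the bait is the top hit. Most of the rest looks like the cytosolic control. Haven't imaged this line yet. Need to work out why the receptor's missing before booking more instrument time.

The cytosol-like profile makes mislocalised bait my first suspect, so I'll image bait, biotin and receptor at 0, 5, 15 and 60 minutes of agonist.

1. If the bait is diffuse, unlike endogenous USP33 on perinuclear membranes, I'll titrate doxycycline down, then move the tag.
2. Timing could be wrong, since agonist can release USP33 from receptors. I'll compare biotin pulses before, during and an hour after agonist addition.
3. The dead enzyme could be clogged with ubiquitin, especially if it's Cys-to-Ala, which might keep it off the receptor. I'll blot a bait IP for free ubiquitin and test wild type against the cytosolic control, switching baits if only wild type labels the receptor.
4. The receptor may be escaping extraction or detection. I'll blot input, pellet and eluate without boiling.

I'll book time once a blot shows receptor enrichment. Failing that, I'll put miniTurbo on the receptor and blot for USP33.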